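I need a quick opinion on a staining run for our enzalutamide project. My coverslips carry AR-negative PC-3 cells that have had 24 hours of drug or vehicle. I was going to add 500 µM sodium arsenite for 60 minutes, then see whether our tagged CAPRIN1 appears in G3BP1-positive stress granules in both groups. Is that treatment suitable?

Yes, go ahead as planned. A much lower dose, around 20 µM, and early sampling matter when you are measuring the androgen receptor's contribution in AR-positive cells sensitized by enzalutamide, because heavy stress conceals that modest effect. Your PC-3 cells lack the receptor, so there is no such contribution to conceal, and you simply need well-formed granules to inspect. Treat with 500 µM for the hour, fix, and assess overlap between the tag and G3BP1. Include unstressed coverslips and single-label controls to exclude spontaneous foci and bleed-through.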